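Does a phage that makes no plaques make no offspring? Not necessarily, according to today's reading. To clear a visible spot in a bacterial lawn, it must also spread through agar over successive infections. Some hosts support reproduction without that spread, so the more demanding readout leaves them off the list.

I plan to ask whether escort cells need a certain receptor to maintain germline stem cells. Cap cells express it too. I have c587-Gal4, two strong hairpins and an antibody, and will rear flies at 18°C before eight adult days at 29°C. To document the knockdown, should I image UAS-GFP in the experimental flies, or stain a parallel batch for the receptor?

The first choice again uses a conspicuous outcome to exclude a quieter one, and so risks too short a list. Green cells correspond to plaque-forming hosts, and depleted cells to all hosts. I might announce an escort cell function that really belongs to their neighbours. Unlike the phage, though, my hairpin may also have acted days earlier, in larvae, so timing needs checking too.

With c587, cap cells lose protein despite showing no GFP, alongside escort and early follicle cells. Low Gal4 activity is probably enough, and my cool rearing won't prevent the loss. I'll stain, both before the shift and on day eight, comparing cap cells with control cap cells. If they are depleted, an escort-specific claim will need another driver or a cell-specific rescue, itself confirmed by staining.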